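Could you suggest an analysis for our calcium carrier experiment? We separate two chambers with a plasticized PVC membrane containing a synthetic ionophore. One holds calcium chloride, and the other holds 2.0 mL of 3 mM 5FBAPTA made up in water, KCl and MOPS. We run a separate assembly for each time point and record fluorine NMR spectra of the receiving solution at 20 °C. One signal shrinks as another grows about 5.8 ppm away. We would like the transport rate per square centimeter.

I would use standard two-signal integration. The thing I checked was the makeup of your receiving solution. Inside erythrocytes, protein seems to capture part of the calcium-loaded indicator, hiding it at 20 °C, and recovering it means measuring a broad extra resonance in a washed, lysed sample at 37 °C. Your recipe includes no protein, so that loss does not apply.

Here is the plan.

1. Keep your present temperature, and allow about five times the longer T1 between pulses so that areas reflect amounts.
2. Integrate the shrinking, free signal as F and the growing, calcium-bound signal as B.
3. Calculate the calcium received as 6.0 µmol × B/(F + B), since the chamber holds 6.0 µmol of chelator.
4. Plot that amount against time and fit the early, straight portion, while plenty of free chelator remains.
5. Divide the slope by the exposed membrane area.
6. Repeat with a membrane lacking ionophore and subtract its rate.

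The difference is the transport due to your carrier, and you can report it without further adjustment.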